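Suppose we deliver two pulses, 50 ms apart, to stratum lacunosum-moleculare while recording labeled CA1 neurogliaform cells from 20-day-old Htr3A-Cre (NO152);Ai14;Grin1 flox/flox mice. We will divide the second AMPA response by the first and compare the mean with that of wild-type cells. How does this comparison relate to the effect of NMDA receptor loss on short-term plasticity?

A pooled mean would understate the change. About half of labeled cells escape, keeping NMDA/AMPA ratios above 1. If W is the wild-type paired-pulse ratio, L that of cells below 1, and E that of escapers, then:

Pooled mean ≈ (L + E)/2

If E equals W, the measured difference is only (L − W)/2.

Recovering L therefore requires each cell's NMDA/AMPA ratio, with low values confirmed by small NMDA currents. Escapers may have partial loss, so check E against reporter-negative and wild-type cells. Record twice as many cells, split them at 1, and report L − W.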